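In optogenetic quadrant assays, Drosophila empty split-GAL4 controls carrying the effector are reproducibly attracted to red light, while empty conventional GAL4 controls are not. The attraction is large enough that most lines scoring below the control show only weaker attraction, without outright avoidance. Testing against zero or empty GAL4 can therefore hide aversion and make neutral neurons look attractive. Compare split-GAL4 lines with an empty split-GAL4 control carrying the same effector.

The cause is unknown. The attraction could be visual, perhaps depending on genetic background, or come from leaky effector expression. A line near zero may therefore be driving avoidance, but it could also simply lack the control stock's bias.

This holds for one empty split-GAL4 genotype with Chrimson, in walking, retinal-fed females under 617 nm light with controlled airflow. Measure the baseline before relying on it with other stocks, effectors or males. Expect weaker attraction in an older-style arena without precise airflow control, although this is not a like-for-like comparison, and other differences in apparatus or between runs could be responsible. Where your matched control sits at zero, testing against zero gives about the same answer.

1. Cross empty split-GAL4 and your lines to the same effector stock.
2. Run groups of 20 females aged 3–7 days, interleaving genotypes and matching rearing, retinal feeding and illumination.
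3. Light two opposite quadrants, then swap. A workable schedule gives 30 seconds each to acclimation, light, rest and swapped light. Swapping cancels positional bias but leaves light attraction intact.
4. Compute the preference index as PI = (flies in light − flies in dark) / total flies. Average the last five seconds of both lit periods to get one value per group.
5. Calculate ΔPI = mean line PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n counts groups. Correct for multiple comparisons.
6. Retest hits with other drivers for the same cell type, and inspect the brain and nerve cord for off-target expression. Drivers for one cell type can disagree. Repeating in an arena with less baseline attraction helps separate aversion from weakened attraction to light.

Before claiming that a hit drives approach or avoidance, run it and the control with and without retinal. If the gap is just as large without retinal, suspect a stock difference and first try another driver.

By default, run empty split-GAL4 alongside your lines in every arena, and report approach or avoidance relative to it.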